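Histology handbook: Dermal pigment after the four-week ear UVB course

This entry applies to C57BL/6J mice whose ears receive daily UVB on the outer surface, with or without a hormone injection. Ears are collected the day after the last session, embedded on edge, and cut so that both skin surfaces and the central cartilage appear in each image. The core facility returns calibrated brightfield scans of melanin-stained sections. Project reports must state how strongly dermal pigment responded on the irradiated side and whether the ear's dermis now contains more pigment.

1. Assign matched sham animals before exposures begin, and give them the same handling without UVB. This step matters most. Dermal melanin on the inner, shaded surface can fall below normal as the outer surface darkens, so an irradiated ear contains no trustworthy dermal baseline.

2. Treat a shielded opposite ear as a secondary control only. Systemic treatments, including hormones, can darken it.

3. Stain sham and treated sections in the same run and use a common threshold. Otherwise, batch differences will pass for treatment effects.

4. Draw four regions: outer epidermis, outer dermis, inner dermis and inner epidermis. Keep the layers apart, because the epidermis can gain pigment overall while the dermis does not.

5. Record area fraction and melanin-positive area per millimeter of ear length. Calculate with the latter, which can be summed and does not shrink when skin thickens.

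6. Average sections within each mouse, since the animal is the experimental unit. Call the treated dermal means E (outer) and S (inner). Call the matching sham means E0 and S0, keeping the surfaces distinct because their baselines may differ.

7. Calculate S/S0 first. Even after baseline adjustment, an outer-to-inner ratio is too large by the factor S0/S. If the inner dermis has lost a third of its pigment, that ratio is 1.5 times the real fold change.

8. Report E/E0, S/S0 and (E + S)/(E0 + S0) with confidence intervals, for example by bootstrapping whole mice. Repeat for the epidermis.

9. Claim a net dermal gain only when the total rises. Describe opposite changes with a steady total as an altered distribution. If shams are missing, report only asymmetry.

Support for this pattern comes from a single laboratory, so check step 7 in every experiment. A nonsignificant change in the total does not prove conservation, and pigment has not been shown to cross the cartilage.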